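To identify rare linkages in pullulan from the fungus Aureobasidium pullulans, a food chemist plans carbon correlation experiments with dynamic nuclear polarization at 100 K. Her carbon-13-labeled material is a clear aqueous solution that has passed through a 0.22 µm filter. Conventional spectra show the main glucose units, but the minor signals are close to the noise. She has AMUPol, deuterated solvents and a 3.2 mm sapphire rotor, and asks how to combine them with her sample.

Most people would simply mix in the radical and freeze the sample, and here that is correct. The reason follows from how polarization travels.

Microwaves transfer polarization from the radical to surrounding protons, and spin diffusion spreads it a short way before relaxation erases it. A polymer is enhanced only if radical lies within that range. In intact mycelium, the dense wall probably prevents such contact, so mixing can fail entirely and 10–15 minutes of grinding in the solution is warranted.

This pullulan, however, is dissolved. A 10 mM solution holds about one radical molecule per 170 cubic nanometers, giving a typical spacing of 5–6 nm. Every chain shares that liquid and already lies within a few nanometers of a radical. Grinding has no barrier to remove, so she can proceed normally.

1. Combine the sample with d8-glycerol, D2O and fresh AMUPol to reach 10 mM radical in d8-glycerol/D2O/H2O at 60:30:10 by volume. Count the sample's water toward the total.
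2. Pipette or vortex until the viscous liquid is uniform. The glycerol lets it form a glass, keeping the components dispersed on cooling.
3. Transfer it to the sapphire rotor and cool to about 100 K.
4. Acquire two carbon cross-polarization spectra that differ only in whether the microwaves are on. Evaluate ε = I(on)/I(off) on the anomeric signals around 100 ppm, which are clear of glycerol.
5. Measure the buildup time on the same signals, and set the recycle delay to about 1.3 times that value.
6. Plan the correlation experiments from the measured gain, using the fact that noise-limited averaging time varies as 1/ε².

Polymer and solvent should show similar enhancements because they share one proton network. If both are weak, she should look at the radical stock, the microwaves and the quality of the glass. Otherwise, the mixed sample is ready for her linkage measurements.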